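Reporter assays are intended to measure delivery into a cultured epithelial sheet. Rare positives, however, may be stray cells perched on top. Flattened images count them as members, and side views are needed to reveal their position.

Similarly, NMR of the barely soluble pigment neuromelanin displays loosely associated compounds as though they were constituents, until repeated extraction of the pellet washes them out. Both methods overstate membership by including whatever lies alongside.

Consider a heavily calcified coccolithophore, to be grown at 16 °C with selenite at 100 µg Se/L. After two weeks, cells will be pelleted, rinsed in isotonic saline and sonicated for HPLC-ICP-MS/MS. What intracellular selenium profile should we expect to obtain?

The cell corresponds to the sheet or pigment, and adhering selenite to the strays or contaminants. The profile will probably be too rich in selenite, suggesting weak conversion. An extract offers no side view, so the answer lies in removal, as with the pigment.

On uncalcified marine phytoplankton, saline leaves bound selenite, and phosphate releases more of it while largely sparing organic forms. Calcified cells are untested, and whether they need decalcifying is unknown. Begin with three centrifugal washes in cold isotonic saline containing 25 mM phosphate, pH 7.5, without calcium or magnesium. Compare cell extracts after each wash against saline-only controls, looking for lower selenite and stable organic peaks. If selenite is still dropping, test a fourth wash.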